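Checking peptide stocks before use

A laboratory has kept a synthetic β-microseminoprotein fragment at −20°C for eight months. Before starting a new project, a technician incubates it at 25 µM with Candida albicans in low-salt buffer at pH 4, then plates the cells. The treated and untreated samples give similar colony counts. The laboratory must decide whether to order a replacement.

Retest with EDTA first. Stored peptide can look inactive, probably because it has bound trace calcium, which calcium-free buffer does not remove. Prepare replicate tubes containing buffer, 25 µM EDTA, 25 µM peptide, or both premixed. Plate after four hours at 37°C. Recoverable killing, in percent, is 100 × (1 − colonies with both / colonies with EDTA alone). If it matches fresh peptide, keep the stock, labeled as needing EDTA. Replace it only after repeated failure, including with twofold EDTA, while known active peptide kills and matching EDTA alone does not.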